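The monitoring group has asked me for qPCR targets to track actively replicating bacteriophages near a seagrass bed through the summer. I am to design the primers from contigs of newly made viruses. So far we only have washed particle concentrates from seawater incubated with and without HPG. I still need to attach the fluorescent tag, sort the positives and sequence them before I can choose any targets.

My targets can only come from virions bright enough to sort, and a half-hour click may leave many undetected. I will instead react for six hours, sealed and dark at room temperature, using argon-bubbled solutions and just 0.1 µM AF647-picolyl-azide. The fresh mixture also needs 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM each of sodium ascorbate and aminoguanidine. This can strengthen signal and lessen background while keeping DNA amplifiable. Because the timing is only a working default, I will check it against 30 minutes, with no-HPG controls for both.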